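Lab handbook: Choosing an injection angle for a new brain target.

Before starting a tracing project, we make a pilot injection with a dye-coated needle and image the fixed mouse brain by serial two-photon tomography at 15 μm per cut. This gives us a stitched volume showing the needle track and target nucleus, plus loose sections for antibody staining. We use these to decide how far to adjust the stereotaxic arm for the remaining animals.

Embed every pilot brain with fluorescent spheres, and correct the plane positions from their centres before changing the arm angle. A drift of only 2 μm per cut makes a vertical track lean by nearly 8° in a stack that looks flawless. That distortion could carry into every later surgery.

1. Add roughly 90 μm fluorescent agarose beads to the embedding medium, so that each crosses several sections. Use a few hundred per plane, visible on both microscopes, because sparse beads give poor accuracy.
2. Segment them and fit a radially symmetric profile to each, recording centre, radius and centre uncertainty σ. Drop bad fits and odd sizes, which may be clumps or debris.
3. Link nearest neighbours in adjacent planes. Require two or more physical sections per bead, since only those beads report movement across a cut.
4. Calculate all offsets d in one fit. For bead b in planes i and j, set r = (x_bi − x_bj) − (d_i − d_j), and minimise Σr²/(σ_bi² + σ_bj²) with one plane fixed at zero. Do the same for y. This works because a sphere cannot lean, whereas aligning on tissue may straighten a truly oblique track.
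5. Check that held-out beads are vertical after correction, and graph offsets with uncertainties against depth, noting the blade direction. Drift may reach a few hundred microns along one axis, but that figure rests on one instrument and the blade's role is unproven.
6. Subtract the offsets from the whole volume, since the landmarks move too. Measure the track and the desired path against those corrected landmarks, and adjust the arm by the difference.
7. If staining defines the target, identify sections by bead pattern, because they get shuffled and flipped. Align coarsely, then fit an affine transform to the corrected volume using at least 20 beads before finalising the angle.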